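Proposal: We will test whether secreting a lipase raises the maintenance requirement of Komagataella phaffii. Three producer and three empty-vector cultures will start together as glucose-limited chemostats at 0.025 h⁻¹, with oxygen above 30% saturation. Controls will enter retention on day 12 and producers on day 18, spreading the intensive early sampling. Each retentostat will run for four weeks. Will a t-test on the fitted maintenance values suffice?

Review: Before choosing a test, note that the groups spend unequal times in the preparatory stage. Organisms often keep the imprint of earlier conditions, however uniform the eventual assay. A cancer line kept for days in low serum, for instance, can fail to form colonies in agar containing full serum. That unexplained carry-over can make a drug appear to confer a new ability.

Here every producer has the longer history, so any carry-over will be credited to the lipase. The likely error is an exaggerated cost of secretion, and no statistical test can separate the two.

In recombinant K. phaffii at this dilution rate, an 18-day chemostat can give nearly twice the maintenance of a 12-day one, with poorer viability and biomass yield. Passing five volume changes establishes medium washout and offers no protection against this. The evidence is limited to one strain, with no known mechanism. Please spread the workload by staggering inoculation, in blocks that each contain a producer and a control. Confirm steady state, switch every vessel at about seven volume changes, and compare maintenance within blocks, allowing for death and product formation.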